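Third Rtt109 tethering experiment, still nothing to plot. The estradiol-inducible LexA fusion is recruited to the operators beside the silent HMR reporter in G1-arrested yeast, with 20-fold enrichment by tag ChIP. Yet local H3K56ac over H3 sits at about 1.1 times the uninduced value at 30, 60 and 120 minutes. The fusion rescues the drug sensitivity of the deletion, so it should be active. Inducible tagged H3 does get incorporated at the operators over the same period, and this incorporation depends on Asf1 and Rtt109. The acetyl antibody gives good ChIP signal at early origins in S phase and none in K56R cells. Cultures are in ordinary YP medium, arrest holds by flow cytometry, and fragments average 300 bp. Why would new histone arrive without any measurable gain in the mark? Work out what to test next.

Most likely the histone arrives acetylated and is quickly deacetylated. ChIP shows deposition minus removal, so it can stay flat while new histone arrives. Dependence on Asf1 and Rtt109 suggests the mark is made, and nothing in your medium inhibits Sir2 at HMR or the K56 deacetylases Hst3 and Hst4. Sirtuins appear to hide the mark this way at repaired breaks, but HMR needs its own test.

1. Repeat with and without estradiol and 25 mM nicotinamide, added after arrest but before induction. Include 10 and 20 minute samples, since the mark can fade even with inhibitor. Plot an untethered locus separately, because nicotinamide can raise acetylation globally. A local gain only with both supports rapid removal. Use an hml deletion and recheck arrest, since desilencing HML undermines the alpha factor response. Include nicotinamide during lysis too.

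2. If the mark appears, compare sir2 deletion with Hst3/Hst4 depletion to identify the enzyme.

3. Check whether tethering adds anything. Rtt109 acetylates soluble H3 bound to Asf1 and works poorly on nucleosomes, so your fusion could supply acetylated histone everywhere, even through leaky expression. Compare tagged H3 incorporation and K56ac with LexA alone, a catalytically dead fusion and no operators. Plot K56ac over H3 against K56R background, because dividing by uninduced hides an already high baseline.

4. If it stays flat, check that the nicotinamide works by bulk K56ac immunoblot in cycling cells. If it does, new H3 may be too small a fraction of the total. ChIP the H3 tag from treated cells, then re-ChIP for K56ac, with S phase origins as the positive control.

Should all that be negative, move the operators to a euchromatic site to test whether HMR itself is the obstacle.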